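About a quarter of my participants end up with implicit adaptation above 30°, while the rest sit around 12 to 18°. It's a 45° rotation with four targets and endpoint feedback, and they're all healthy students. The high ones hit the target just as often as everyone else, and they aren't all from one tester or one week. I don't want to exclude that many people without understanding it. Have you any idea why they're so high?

My best bet is that they are still aiming when you measure implicit adaptation. It usually levels off around 10 to 25°, and leftover strategy would inflate that without affecting hits. I'd consider these causes, in order:

1. They don't drop their strategy on the no-feedback trials. "Aim at the target" can mean "keep doing what worked", so look for reaches near 45° with reaction times as long as in training. Say instead, "The cursor is switched off. Move your hand itself straight through the target," and have them explain it back. If these trials are scattered through training, even people who understand may sometimes fail to switch.
2. Their aiming reports are wrong. If you subtract reported aim from hand angle, anyone naming the target while aiming elsewhere looks highly implicit. Their aftereffect will be much smaller than that estimate, so use the aftereffect.
3. They really learned with little strategy. Expect gradual learning, short reaction times and a slowly decaying aftereffect. Adaptation peaks near the aimed direction, so probing at the target also underestimates it in those who re-aim, widening the gap.

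Plot individual learning curves and reaction times first. Then, in your next participants, end training with about ten no-feedback cycles cued "hand straight to the target", so they only switch once, and ask what they did. Keep the pause before this block short and fixed, because adaptation decays quickly. If high values collapse after clarification, it was aiming. If they persist, check with a 45° error clamp, which removes the reason to aim.

Keep everyone for now, and report results with and without the high group.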